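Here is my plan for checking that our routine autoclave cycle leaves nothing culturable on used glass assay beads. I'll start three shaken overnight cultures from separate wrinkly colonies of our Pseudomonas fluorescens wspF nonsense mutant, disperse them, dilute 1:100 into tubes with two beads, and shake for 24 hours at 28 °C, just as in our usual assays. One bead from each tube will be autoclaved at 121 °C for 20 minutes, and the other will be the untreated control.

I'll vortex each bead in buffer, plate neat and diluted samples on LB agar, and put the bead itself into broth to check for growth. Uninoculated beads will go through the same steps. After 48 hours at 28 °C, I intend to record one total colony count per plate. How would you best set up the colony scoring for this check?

Any colony of your organism from an autoclaved bead would mean the same thing, whatever it looked like. A wspF mutant can give rise to smooth descendants in shaken culture, so your untreated plates may show a mixture of wrinkly and smooth colonies. That would matter if you were measuring attachment or the fitness of a genotype. Here, neither form makes spores or has a realistic prospect of surviving 121 °C for 20 minutes, and whatever mixture arises represents the beads from your usual assays. Separate tallies would not alter your verdict.

The mutant's cellulose matrix could affect the numbers more directly, because vortexing may leave cells attached or release clumps that each form one colony. Your untreated counts may therefore understate the load. They only need to show that the beads carried plenty of recoverable cells, though, and you are not estimating a precise killing rate. On a treated bead, a survivor that stayed attached or missed the plated aliquot would still have its chance to grow when the bead went into broth.

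Heat-injured cells can be slow to recover, which would make the 48-hour reading a concern after a marginal treatment. This cycle is far beyond marginal for a pseudomonad, and rich medium at 28 °C suits the organism. A stray contaminant is a more plausible source of growth, and your uninoculated beads provide the comparison for that.

One total count per plate is the right scoring, so go ahead with it. Record it with the dilution and plated volume, including zeros and plates too crowded to count, beside the broth result for that bead. The check passes if all three untreated beads give abundant growth while the autoclaved and uninoculated beads give empty plates and clear broth. I strongly expect that outcome, and it would support saying that nothing culturable was recovered from used beads under these conditions.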